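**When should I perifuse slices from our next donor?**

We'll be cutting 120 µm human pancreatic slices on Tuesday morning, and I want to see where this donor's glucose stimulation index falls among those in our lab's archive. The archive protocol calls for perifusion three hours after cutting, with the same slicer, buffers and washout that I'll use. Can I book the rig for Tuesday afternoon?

**Best answer:** Yes. Timing causes trouble when a cutting-day index serves as the baseline for slices cultured afterward. Fresh human slices score lower than those rested for 24 hours, which makes later preservation look better.

Your comparison, however, is with an archive collected three hours after cutting, under identical handling. Both sides are equally fresh. Resting only the new donor's slices would shift their index upward and create a mismatch. Record basal and stimulated insulin along with the ratio, and run on Tuesday at the three-hour mark.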